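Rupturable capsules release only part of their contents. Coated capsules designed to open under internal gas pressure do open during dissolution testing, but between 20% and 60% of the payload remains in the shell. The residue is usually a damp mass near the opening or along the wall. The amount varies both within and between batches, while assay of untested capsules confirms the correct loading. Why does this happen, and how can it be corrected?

Most likely, water entering before rupture turns the payload into a sticky paste, and the gas then vents past it. Variation in coating thickness and tear size would explain the scatter.

Cut capsules open just before their expected rupture. If the payload is already damp, separate it from the effervescent charge with a moisture barrier, ideally a sliding plug that also acts as a piston. Replacing gelling binders or hygroscopic fillers with mannitol also helps.

If it is dry, film the opening. A pinhole or slow leak calls for a scored seam or detachable cap that opens fully, plus tighter control of coating weight. Increase the gas charge only if a wide opening still gives weak ejection.

Should residue persist, load the payload as coated pellets or a minitablet.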